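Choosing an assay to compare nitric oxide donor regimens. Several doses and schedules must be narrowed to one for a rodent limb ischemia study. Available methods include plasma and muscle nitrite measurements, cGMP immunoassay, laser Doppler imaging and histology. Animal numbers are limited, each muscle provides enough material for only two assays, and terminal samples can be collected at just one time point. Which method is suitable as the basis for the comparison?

Use laser Doppler imaging. It measures the perfusion you want to restore, consumes no muscle, and follows each animal over time, so different schedules can be compared fairly. Nitrite and cGMP at one time point largely reflect time since the last dose.

Scan before surgery, immediately afterward, and on days 3, 7, 14 and 21. Compare regimens by the area under the curve of the ischemic to healthy limb ratio. Keep anesthesia and body temperature constant, and scan before the day's dose so that acute vasodilation doesn't pass for recovery.

Doppler mainly sees superficial flow, so spend the muscle on histology (capillary density and necrosis) to break ties, and on cGMP to confirm pathway activation. Plasma nitrite can check exposure without using muscle.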